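To a pharmacologist, a mutation outside a drug's pocket seems unlikely to affect binding. Yet R509H, used to disrupt dimers of the kinase BRAF, also weakens binding of some inhibitors, probably because interface and pocket change shape together. A lost response then overstates the need for dimers. In general, an intervention can reach an earlier step than the one being tested.

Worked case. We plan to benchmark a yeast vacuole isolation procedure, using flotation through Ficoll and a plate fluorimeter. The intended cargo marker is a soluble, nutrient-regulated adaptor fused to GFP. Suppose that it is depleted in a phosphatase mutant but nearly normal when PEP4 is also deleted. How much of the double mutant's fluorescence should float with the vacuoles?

Choosing this marker presumes that a mutation blocks only a pathway's last step, when coupled processes may let it block the first. As R509H reduces drug binding before dimers matter, pep4Δ may silence a degradation signal before any delivery occurs, possibly through nutrient sensing. Very little fluorescence might float, and a good preparation would be condemned as leaky.

No yield can be predicted from the rescue, since a protein restored by PEP4 deletion can remain cytoplasmic. Before fractionating, image intact cells with CMAC and measure the vacuolar share of the GFP. Check the mutant that still has Pep4 for luminal signal and free GFP near 27 kDa. Compare band mobility across strains, with and without phosphatase treatment, for evidence of an upstream change. Adopt the marker only if it accumulates in vacuoles and releases GFP in a Pep4-dependent way.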